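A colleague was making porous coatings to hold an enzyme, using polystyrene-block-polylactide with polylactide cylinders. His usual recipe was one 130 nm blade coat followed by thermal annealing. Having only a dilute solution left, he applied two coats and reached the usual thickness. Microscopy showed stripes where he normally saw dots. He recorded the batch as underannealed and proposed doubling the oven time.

The diagnosis overlooks the change from one coat to two. A second blade pass can leave the first layer in place. Each layer may then microphase-separate before the boundary heals, and the resulting domains slow diffusion. An orientation chosen at that stage can withstand long heating, so extra oven time may achieve little. This picture is inferred from qualitative PS-b-PMMA behavior on neutral substrates, and he must test whether it applies to his material.

He should begin by measuring thickness after each pass. Roughly equal increments suggest that the first coat survives. For controlled stacks, he should tune solvent, concentration and speed until the increments add. The PS-b-PMMA starting values are 1–3 wt% in toluene, 15–35 mm/s and a gap near 50 µm.

The most useful missing sample is a single annealed coat of about 65 nm. If its cylinders lie flat, two such layers could explain the stripes. If they stand upright, the initial prediction is that the layers register and fuse vertically, and the stripes would direct attention to the buried boundary, which can favor a different orientation.

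Coating order is irrelevant with one solution. Should he introduce a second polymer, he ought to try both orders, expecting stacked native morphologies before hybrids, and stronger templating from a pre-annealed base.

To test his own explanation, he should quench single and double coats of equal thickness below the glass transition after roughly 5, 60, 300 and 1200 seconds, adding his proposed longer bake. He should keep his usual temperature, as polylactide degrades when overheated. Convergence would support slow ordering, whereas a lasting difference would suggest trapping.

Last, he needs cross-sections, using oxide infiltration and polymer removal if that proves selective for his material. He should trace the cylinders through the depth, since a vanished seam does not rule out a layering effect. If the stack stays horizontal, he should return to one coat.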